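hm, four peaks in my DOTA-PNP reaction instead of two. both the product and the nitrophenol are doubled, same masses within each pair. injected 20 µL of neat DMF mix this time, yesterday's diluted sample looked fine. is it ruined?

Almost certainly not. That looks like an injection artefact: 20 µL of neat DMF carries part of each compound down the column ahead of the rest, splitting the peaks. The giveaway is the doubled nitrophenol, since the reaction has no way to turn it into two isomers.

1. Run a blank or two to clear any carryover.
2. Dilute 2 µL of the reaction into 200 µL of starting mobile phase, or copy yesterday's preparation, and inject 2 to 5 µL. If you get two peaks again, that settles it.
3. If they're still doubled, rerun yesterday's sample or a standard. Splitting there points to a partly blocked guard or inlet frit, or a column void. Flush the column and replace the guard, then try another column if needed.
4. If only the product stays doubled, try the column at 40 to 50 °C. Slowly interconverting conformers of DOTA amides usually sharpen or merge with heat.

Judge conversion from the diluted run, as today's areas aren't reliable, and purify once the amine is gone or has stopped falling.

The same splitting can happen on prep, so dilute the crude at least fivefold with water and acidify to neutralise the base before loading. If it clouds, add just enough acetonitrile to clear it.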